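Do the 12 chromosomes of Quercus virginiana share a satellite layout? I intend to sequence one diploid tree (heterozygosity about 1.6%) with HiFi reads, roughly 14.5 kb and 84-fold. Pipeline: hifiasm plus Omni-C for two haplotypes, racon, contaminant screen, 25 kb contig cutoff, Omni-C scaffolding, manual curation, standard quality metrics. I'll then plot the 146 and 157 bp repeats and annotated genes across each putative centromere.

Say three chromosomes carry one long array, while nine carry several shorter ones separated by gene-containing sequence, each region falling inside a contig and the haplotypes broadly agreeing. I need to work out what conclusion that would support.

If I imagine this conclusion proving wrong despite good quality metrics, my first suspect is the assembly of the satellites. Gene completeness and base accuracy say little about repeat order, and Omni-C maps poorly within arrays. Could broken arrays have been stitched to gene-containing sequence, creating a patchwork?

Scaffolding could do that, but each region lies inside a contig, so the error would have to come from hifiasm itself. With accurate 14.5 kb reads at roughly 42-fold per haplotype, the boundaries between satellite and unique sequence should be among the best-supported parts. Difficult arrays usually collapse or end a contig. To invent this pattern, I would need several false joins on each of nine chromosomes, repeated in both haplotypes, which at 1.6% heterozygosity should be well separated. I find that very unlikely. Racon might smooth over repeat variants and the 25 kb cutoff might discard satellite scraps, but neither would insert genes into an array. Exact array lengths are less secure than the layout, and read depth would reveal substantial collapse.

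The other thing those metrics cannot see is whether I have labelled the sequence correctly. Some intervening genes could be transposon open reading frames, and satellite does not by itself mark where the kinetochore forms. The first is easily checked against repeat annotation and would still leave the arrays interrupted. The second limits claims about function, but my question is about layout.

I would conclude that the 12 chromosomes in this tree do not share one satellite layout: three have a single long array, and nine have a real patchwork of shorter arrays and gene-containing sequence. I would keep calling these regions putative centromeres, since showing which arrays are active, or whether genes lie within centromeric chromatin, needs CENH3 mapping. Extending the three-to-nine split to the species would need more trees.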